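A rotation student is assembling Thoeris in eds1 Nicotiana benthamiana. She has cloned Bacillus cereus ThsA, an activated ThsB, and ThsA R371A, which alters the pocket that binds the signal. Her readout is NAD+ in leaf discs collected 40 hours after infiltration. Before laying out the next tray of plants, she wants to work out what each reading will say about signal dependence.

NAD+ falls as consumption rises. Write ThsA's consumption as E × (b + s), where E is protein abundance, b is resting activity and s is signal-induced activity. Using R371A as a negative control assumes that s vanishes while b stays fixed. However, the SLOG sensor apparently also restrains catalysis, so mutating it can raise b enough to kill leaves.

To isolate b, omit ThsB and compare mutant with wild type in leaves at similar E. Lower NAD+ indicates autoactivity. Call the mutant simply signal-blind only if b is not raised and active ThsB adds nothing.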